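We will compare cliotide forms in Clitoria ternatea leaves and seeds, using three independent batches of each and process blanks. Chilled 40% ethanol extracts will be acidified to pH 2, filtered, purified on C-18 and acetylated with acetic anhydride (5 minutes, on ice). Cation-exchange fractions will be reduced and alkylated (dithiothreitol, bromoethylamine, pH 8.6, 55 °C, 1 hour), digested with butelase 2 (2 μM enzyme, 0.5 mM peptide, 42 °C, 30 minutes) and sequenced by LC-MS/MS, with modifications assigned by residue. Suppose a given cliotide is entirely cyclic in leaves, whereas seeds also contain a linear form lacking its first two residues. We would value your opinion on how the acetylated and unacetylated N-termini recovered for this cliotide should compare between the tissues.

The key detail is that acetylation comes before reduction, heating and digestion. Acetic anhydride caps the α-amino groups present at that moment, so it marks pre-existing N-termini. A head-to-tail cyclic cliotide has no such group. Its lysine side chains can be acetylated, but residue-level assignment distinguishes those modifications from an N-terminal acetyl.

Could the workup break the full-length peptide and imitate a natural truncation? The hour at 55 °C and pH 8.6 might cause a little damage, and butelase 2 will deliberately cut after Asn or Asp. Both steps, however, occur after the anhydride has been hydrolysed or removed during cation exchange, so any ends they create will be unacetylated. A false acetylated terminus would require cleavage before labelling. At that stage the peptide is still protected by its cystine knot, and chilled ethanol extraction, acidification and C-18 purification should cause negligible backbone hydrolysis. Such damage would also have to remove precisely two residues, and do so in seeds but not in identically handled leaves. Processing fragments therefore do not threaten this comparison.

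Leaves should yield only unacetylated N-termini for this cliotide, generated when butelase 2 opens and cuts the ring. These should include a terminus at residue 1 if the enzyme cleaves the original Asn/Asp cyclisation junction.

Seeds should yield the same unacetylated termini from their cyclic pool, along with any from internal cuts in the linear form. In addition, they should give an Nα-acetylated peptide beginning at residue 3, carrying an extra 42.011 Da on its N-terminus. Finding that peptide in all three seed batches, and not in leaves or blanks, would identify the linear form lacking its first two residues as a natural seed component.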